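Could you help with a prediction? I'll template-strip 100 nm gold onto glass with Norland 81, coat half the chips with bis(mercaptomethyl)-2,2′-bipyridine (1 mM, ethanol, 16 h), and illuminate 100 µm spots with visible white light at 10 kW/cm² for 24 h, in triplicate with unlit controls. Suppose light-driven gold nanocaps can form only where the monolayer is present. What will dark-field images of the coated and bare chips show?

I picture myself as a molecule in the illuminated spot, attached to 100 nm of gold with polymer glue underneath. When the light comes on, 10 kW/cm² over a 100 µm diameter delivers about 0.8 W. Gold absorbs blue and green light appreciably, so roughly 0.2 W becomes heat beneath me.

Where can that heat go? Even directly on glass, dividing that power by π times the spot radius times a conductivity of 1 W/m/K gives a rise of order 1,000 K. The thin gold spreads some heat sideways, but the glue conducts roughly five times worse than glass. I therefore expect at least several hundred degrees, whereas about 100 to 200 °C would already drive me off the surface over this exposure.

Within the first seconds, I desorb or decompose. Over the following minutes, the Norland 81 degrades and releases gas, and the gold above it wrinkles, blisters or breaks up. For almost all of the 24 hours, the interface of interest no longer exists. The bare chip absorbs essentially the same power and suffers the same damage, while the unlit controls stay smooth and cannot distinguish heat from photochemistry.

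I therefore expect bright, scattering damage at the illuminated spots on both coated and bare chips, possibly with central holes. Real nanocaps might form in the cooler surroundings on coated chips, but dark-field images alone would not identify them. I would drop to about 10 W/cm² or less, where warming is roughly a degree or two, and confirm that illuminated bare chips stay dark. Much higher intensities call for glue-free gold on silicon or sapphire with a heat sink.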